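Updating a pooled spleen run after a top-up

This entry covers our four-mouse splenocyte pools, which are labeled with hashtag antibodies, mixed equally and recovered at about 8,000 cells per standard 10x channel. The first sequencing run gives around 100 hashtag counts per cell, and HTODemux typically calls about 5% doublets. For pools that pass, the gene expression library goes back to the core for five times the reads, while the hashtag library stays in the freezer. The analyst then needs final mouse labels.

The true doublet rate is set when droplets form, and sequencing cannot alter it. Called doublets can nevertheless rise when HTODemux or GMM-Demux receives much deeper tag counts, which would be a reason to change to demux_tags or deMULTIplex2. Here only expression reads are added. The caller sees the same modest hashtag counts, so follow the normal procedure.

1. Merge the expression runs and call cells again, because additional reads may change which barcodes qualify.

2. Extract those barcodes from the original unfiltered hashtag matrix, so that newly accepted cells have tag counts too.

3. Run HTODemux with the usual settings. Tag depth has not changed, so the top-up requires neither thinning nor a new caller.

4. Make the routine comparison with loading. Expected visible doublets equal D × (1 − Σp²), with D at 0.8% per 1,000 cells and p the share of each mouse. Here 6.4% × 0.75 gives 4.8%, in line with our usual calls.

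5. Keep the singlets and continue to expression quality control, since hashtags cannot reveal two cells from the same mouse.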